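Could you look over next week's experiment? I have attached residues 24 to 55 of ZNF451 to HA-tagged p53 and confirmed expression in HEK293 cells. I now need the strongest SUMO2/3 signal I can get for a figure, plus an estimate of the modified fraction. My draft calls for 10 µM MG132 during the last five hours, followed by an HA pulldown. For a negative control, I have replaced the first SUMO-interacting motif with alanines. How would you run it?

The most useful change is to drop MG132 from your main samples. Although it seems protective, it can reduce modification by this module. The likely reason is that SUMO2/3 becomes trapped on other proteins, starving a module that needs one SUMO to transfer and another on the back of the E2.

Mutate the second SUMO-interacting motif as well. A single mutant can still modify and repress p53 in cells. Then proceed as follows.

1. Express the intact fusion, the double mutant, unfused p53 and a noncleavable linear p53-SUMO2 standard, all HA-tagged, for 24 to 48 hours.
2. Give a parallel fusion well 5 µM ML792 for four hours. This blocks the SUMO E1, so real conjugates should vanish.
3. Lyse the cells, without further treatment, in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
4. Immunoprecipitate with anti-HA and blot for HA and SUMO2/3, because whole lysates can conceal modification.
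5. Calculate R as SUMO2/3 signal over HA signal. Divide by the standard's R to approximate the modified fraction, which will read high if molecules carry several SUMOs.

The evidence for the MG132 effect is narrow and other labs' results are mixed, so check it in a separate experiment. Compare vehicle, MG132 at 20 µM for four hours, cycloheximide at 30 µg/mL started 30 minutes earlier, and both drugs. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3, using a gel that retains small proteins.

If R and free SUMO drop together while total fusion stays level, suspect SUMO depletion. Examine the pellet or a hot SDS lysate in case the conjugates became insoluble. A substrate that really undergoes SUMO-dependent degradation may still accumulate, but put MG132 back only if it clearly improves your signal.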